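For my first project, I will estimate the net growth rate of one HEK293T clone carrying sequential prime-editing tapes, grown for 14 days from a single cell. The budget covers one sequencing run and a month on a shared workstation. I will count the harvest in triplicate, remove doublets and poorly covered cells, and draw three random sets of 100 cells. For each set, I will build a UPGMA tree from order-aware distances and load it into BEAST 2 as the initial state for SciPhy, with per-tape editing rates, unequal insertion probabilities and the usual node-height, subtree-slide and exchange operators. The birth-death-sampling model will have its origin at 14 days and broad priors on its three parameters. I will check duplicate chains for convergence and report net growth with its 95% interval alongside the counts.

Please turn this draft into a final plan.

Most of this draft can stand. Removing doublets and poorly covered cells limits false lineage signal, and per-tape rates with unequal insertion probabilities accommodate uneven editing and chance matches. Three sets of 100 cells seem reasonable for a month of computing, though they come from one clone and are not biological replicates.

The three broad priors might look troubling, because birth, death and sampling cannot all be recovered separately from a tree. Net growth is a combination that can be estimated, however, so you need not fix the sampling fraction. Leaving it free also preserves the harvest as an independent comparison, through the natural logarithm of the count divided by 14. Tapes filling early could weaken information about late branching, but SciPhy models their finite length, so I would expect this mainly to widen the interval.

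My main concern is what agreement between duplicate chains would mean. As written, both begin from the same UPGMA tree, and the listed operators mostly make local changes. With 100 tips and ordered edits strongly penalizing some rearrangements, both could remain near that tree and produce matching, stable traces. That would look just like convergence. Growth is inferred from branching times, so it could inherit the starting tree's errors with an overly narrow interval. The other subsets would not reliably reveal this, since they share the same initialization method. UPGMA may well be a good start, but the current check cannot establish that the answer is independent of it.

For the final plan, keep the experiment and model, but start the second chain for each set from a random tree, with both starting trees scaled to fit inside the 14-day origin. This adds no runs, although burn-in may be longer. Report net growth and its 95% interval beside the counts where the chains agree on growth, tree height and clade support, and mark any set that still disagrees as unresolved.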